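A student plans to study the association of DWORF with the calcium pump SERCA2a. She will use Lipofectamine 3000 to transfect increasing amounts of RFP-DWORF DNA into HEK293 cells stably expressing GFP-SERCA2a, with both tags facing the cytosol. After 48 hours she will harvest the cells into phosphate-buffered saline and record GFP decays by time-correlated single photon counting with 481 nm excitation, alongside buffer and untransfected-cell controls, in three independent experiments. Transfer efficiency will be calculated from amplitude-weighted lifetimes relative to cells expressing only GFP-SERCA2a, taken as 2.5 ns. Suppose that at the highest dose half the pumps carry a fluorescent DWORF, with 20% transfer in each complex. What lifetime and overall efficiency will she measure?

The straightforward expectation comes from treating the pumps as two donor populations. Those without a fluorescent partner keep their 2.5 ns lifetime. Those with one have a lifetime of 2.5 × (1 − 0.20) = 2.0 ns. Equal numbers give a mean of 2.25 ns.

That average would be wrong if the populations were weighted unequally, and quenched donors do emit fewer photons. Weighting by photons would give (2.5² + 2.0²)/(2.5 + 2.0), or about 2.28 ns, and an apparent efficiency near 9%. However, she is weighting by amplitude, which measures each population's contribution immediately after excitation. Energy transfer speeds the subsequent decay without changing that initial contribution, so equal numbers of donors give equal amplitudes.

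Pumps that lack a fluorescent partner, including any bound to DWORF whose RFP has not matured, are already counted in the unquenched half. Some RFP will be excited directly at 481 nm, but a standard GFP emission filter excludes its red light. Components at 2.0 and 2.5 ns are hard to resolve individually, but their mean is much better determined, and that is all she needs.

The simple calculation therefore holds. She will measure an amplitude-weighted lifetime of about 2.25 ns and an overall efficiency of 1 − 2.25/2.5 = 10%, which is the 20% transfer within each complex multiplied by the half of the pumps that carry an acceptor.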